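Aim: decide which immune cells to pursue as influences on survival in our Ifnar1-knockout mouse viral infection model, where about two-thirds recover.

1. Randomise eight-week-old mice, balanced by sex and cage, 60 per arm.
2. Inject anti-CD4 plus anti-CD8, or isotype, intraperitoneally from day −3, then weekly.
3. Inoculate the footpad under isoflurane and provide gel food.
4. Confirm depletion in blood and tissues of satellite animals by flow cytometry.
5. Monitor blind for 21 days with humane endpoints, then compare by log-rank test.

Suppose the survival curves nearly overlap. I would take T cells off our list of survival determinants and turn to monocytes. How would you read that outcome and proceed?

Overlapping curves would tell me that removing CD4 and CD8 cells together has little net effect on survival. I need to work out whether that also means neither population matters.

Incomplete depletion could produce a false negative, but weekly dosing and flow cytometry of tissues as well as blood make that unlikely, provided the staining antibodies are not blocked by the depleting ones. A floor or ceiling effect does not fit either, since two-thirds recovery leaves room to move in both directions. Sixty mice per arm should reveal a large shift, and 21 days should cover the acute T cell response.

The concern that remains is that the treatment removes populations that can pull in opposite directions. Without type I interferon signalling, virus can spread widely, and CD8 cells attacking infected tissue may cause lethal damage. Meanwhile, CD4 cells may protect by supporting antibody production. The reverse is also possible, with CD8 cells clearing virus and CD4 cells driving inflammation. Removing a harmful population along with a protective one could leave survival almost unchanged, even though each strongly influences it, although results on such opposing effects differ between labs. A model in which some animals die and most recover could plausibly sit at such a balance, and these two arms cannot distinguish it from T cells being irrelevant. Nor would the result provide any positive evidence for monocytes.

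I would read the outcome as no detectable net effect of combined depletion and keep T cells on the list for now. My one change would be to add CD4-only and CD8-only depletion arms alongside the existing two. If either shifts survival, I would pursue that subset, and if both also overlap with isotype, I would turn to monocytes. I cannot say that cancellation is the likeliest explanation, but I am fairly sure it is too real a risk to drop T cells without testing it.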